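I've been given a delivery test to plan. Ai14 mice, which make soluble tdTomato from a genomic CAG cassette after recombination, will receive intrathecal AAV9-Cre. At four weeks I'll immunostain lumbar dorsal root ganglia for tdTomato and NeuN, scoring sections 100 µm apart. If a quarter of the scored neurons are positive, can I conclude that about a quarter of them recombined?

Counting a cell twice is the obvious risk, but my sections are further apart than these neurons are wide.

I'm using protein staining to score viral delivery, and such counts fall short when each cell holds barely enough to see. That can happen with intrathecal Cre-dependent GluCl, probably because its channel-bound tag accumulates poorly. There I'd hybridise for tag mRNA, threshold on a negative probe and measure leak in injected Cre-negative mice.

But that problem requires a scarce target. Mine is an abundant soluble reporter, made from the mouse's own genome. Once recombination occurs, its brightness doesn't depend on how strongly the virus expresses, and antibodies suit such reporters well.

So yes, a quarter would mean about a quarter. I'll stain as planned and divide tdTomato-positive neurons by all NeuN-positive neurons scored.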